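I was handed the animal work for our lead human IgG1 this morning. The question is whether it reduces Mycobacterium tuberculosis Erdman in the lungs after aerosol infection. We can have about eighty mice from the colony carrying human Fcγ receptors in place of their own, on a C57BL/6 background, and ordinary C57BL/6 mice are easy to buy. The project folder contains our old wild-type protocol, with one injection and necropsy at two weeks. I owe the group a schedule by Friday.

The necropsy date is my biggest decision. The shared background tempts me to copy it, but untreated humanized mice can have fewer lung bacteria at two weeks and only draw level at about four. If my controls are already low, a useful antibody could look inert.

If I could afford just one harvest, I would take day 21. That default comes from a single laboratory, the mechanism is unknown, and colony effects remain possible. Since I have enough animals, I will check ours first.

I will put untreated humanized and wild-type mice through one aerosol run and take seven per strain at each of weeks two, three and four. That costs 21 humanized mice. I want the earliest time when their burdens approach wild-type levels and are well clear of the detection limit.

Assuming that is week three, I need to sustain antibody exposure. I will give 50 μg intraperitoneally the day before infection and again ten days after it, with an isotype control on the same schedule. Could the mice turn against human IgG in that time? I expect that response at four to five weeks, so it should not push me earlier.

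For numbers, I need the humanized animals' own SD. Roughly 16 × (SD/difference)² per group gives 80% power, with both in log10 CFU. A tenfold drop would be a strong result, so I will plan for half a log. If the SD were 0.45, I would need 13, rounded to 14 to balance the sexes.

I will bank serum before dosing and compare anti-human titers at harvest. Lungs will be primary, since spleens may still be negative. Undetectable counts will go into a Tobit model as left-censored. Before interpreting any null result, I will confirm that the controls were high enough to reveal a half-log fall.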